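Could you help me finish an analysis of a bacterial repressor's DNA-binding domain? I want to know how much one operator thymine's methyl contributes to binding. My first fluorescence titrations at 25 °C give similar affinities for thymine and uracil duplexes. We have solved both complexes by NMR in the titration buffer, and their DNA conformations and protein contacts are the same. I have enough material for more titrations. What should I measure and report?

The usual first move is to convert the ratio of the two dissociation constants into a free energy, and you should go ahead with it.

That calculation can understate a methyl's importance when the uracil complex adopts a different conformation and apparently recovers energy through other interactions. When the conformations are unknown, one checks by comparing cytosine with 5-methylcytosine and footprinting free and bound DNA. You have already determined both structures in your assay buffer, and the conformations and contacts agree. There is no rearrangement to account for, so your two duplexes are enough.

1. Confirm the concentrations of your protein and DNA, and check that both duplexes are fully annealed. They should have identical lengths, flanks and labels.

2. Run at least three independent titrations of each, side by side, using the same protein preparation and buffer at 25 °C. Allow the samples to equilibrate, and cover concentrations from well below Kd through saturation.

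3. Fit each curve separately and inspect the residuals. Keep the labeled DNA well below Kd, or use a binding equation that accounts for depletion of free protein.

4. For each pair of titrations, calculate ΔΔG = RT ln[Kd(U)/Kd(T)], with RT = 0.59 kcal/mol. A positive value means that the methyl favors binding. For scale, a twofold ratio corresponds to about 0.4 kcal/mol.

5. Average those values and calculate a confidence interval. Give this step the most attention, because similar affinities are informative only if your precision would have revealed an effect worth caring about.

6. Report both dissociation constants, the energy difference and its interval, and cite the matching structures.

If the interval is narrow and includes zero, conclude that the methyl contributes little under your conditions. If it excludes zero, report the measured contribution. If it is wide, use your remaining material for more replicates.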